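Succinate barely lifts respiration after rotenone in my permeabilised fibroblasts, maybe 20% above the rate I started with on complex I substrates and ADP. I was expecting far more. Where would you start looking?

I would start with the comparison, because that result sounds normal. Rotenone removes the complex I contribution, so succinate is replacing that respiration rather than adding to it. A succinate rate about 1.2 times the ADP-stimulated complex I rate is quite reasonable for fibroblasts. Judge the response against the rate just after rotenone, which should be low, with succinate raising it several-fold.

To see the additive effect, put succinate in before rotenone. I would use 5 mM pyruvate, 0.5 to 2 mM malate and 2.5 mM ADP, followed by 10 mM succinate, small uncoupler steps, 0.5 µM rotenone and finally 2.5 µM antimycin A. Subtract the antimycin rate from everything. Expect the combined rate to be less than the sum of the separate ones, since they share the downstream chain.

If your rate is low against earlier runs of the same line, first suspect inhibition by malate or oxaloacetate carried over from the complex I step. Run a parallel chamber with only rotenone, succinate and ADP, adding the rotenone first. If that is clearly faster, reduce malate to 0.5 mM or measure complex II separately.

Next, check permeabilisation, because succinate enters intact cells poorly. If a little more digitonin raises the rate, you were using too little. If 10 µM cytochrome c raises it by more than about 15%, the outer membrane is damaged, so use less digitonin and handle the cells more gently. Titrate digitonin for each line at a fixed cell density, with rotenone, succinate and ADP present, and take the lowest dose that gives the maximal rate. A second addition of succinate and ADP will show whether either was limiting, and oxygen should stay above about 50 µM throughout.

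If those checks change nothing, accept the ratio and carry on. Should you have a separate reason to suspect a complex II defect, compare its enzyme activity, relative to citrate synthase, with control fibroblasts at a similar passage.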